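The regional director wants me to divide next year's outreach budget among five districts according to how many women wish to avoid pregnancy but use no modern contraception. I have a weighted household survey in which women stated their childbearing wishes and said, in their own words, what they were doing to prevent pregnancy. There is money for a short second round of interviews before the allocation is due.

The allocation rests on who gets counted as a nonuser. If I take these replies as complete, I may send money toward women who already have an implant. Asking about methods by name can uncover considerable modern use, even doubling reported implants and injectables in some localities. Because the gain varies by place, it could reorder my districts, and a single correction factor would not help.

So the second round has to measure it. I will repeat the questions on childbearing wishes and current use, then have interviewers describe and ask about every method left unmentioned, long-acting ones included. Every woman gets these prompts, whatever she first said. Both sets of contraceptive answers will cover the past month and be stored separately. I am deciding now that only withdrawal and periodic abstinence count as traditional.

For each district I need the weighted shares for modern only (M), traditional only (T), both (C) and neither, before and after prompts. The modern gain is the change in M plus the change in C, or ΔM + ΔC. My primary rule will assign each woman her most effective method, making the traditional gain ΔT, which I expect to be the smaller. I will also report the any-use traditional gain, ΔT + ΔC. Even then, the modern gain may rival it in percentage points.

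Nonuse must drop by ΔM + ΔC + ΔT, which checks my arithmetic. A before-and-after table will separate newly found users from those adding a method. An injectable user who adds withdrawal leaves my target count unchanged, but a withdrawal user who adds an injectable lowers it.

Other groups' findings are mixed, and prompted answers can overstate use. I will pilot first, examine each method by district, and test large implant or injectable jumps by comparing interviewers and requesting insertion or injection dates. Then I will calculate the allocation from both sets of answers and show the director which districts move.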